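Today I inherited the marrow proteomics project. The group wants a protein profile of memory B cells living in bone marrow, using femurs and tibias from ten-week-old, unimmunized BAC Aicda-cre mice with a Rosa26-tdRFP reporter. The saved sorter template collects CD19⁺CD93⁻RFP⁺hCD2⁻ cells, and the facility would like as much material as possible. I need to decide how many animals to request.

I cannot budget from that template's yield. Marrow contains recirculating naive B cells, some permanently labeled by a little Aicda expression during development. They are now CD93⁻ and hCD2⁻, so they pass every gate and could supply most of my protein.

I will start with a pilot, since this background is not consistent across labs. For each mouse, I will divide the RFP⁺ fraction of splenic T2 cells by the RFP⁺ fraction of mature, non-germinal-center marrow B cells. With stable labeling and equal survival, that approximates the share labeled during development. A result close to one means that RFP barely enriches for memory.

For collection, I will add CD3⁻CD138⁻CD43⁻CD38⁺GL7⁻ gates and require IgM⁻IgD⁻ cells with surface IgG or IgA. Any IgM⁺ cells bearing CD73, CD80 or PD-L2 can go into another tube. I will record that memory lacking these markers is lost, and check enrichment by the proportion of mutated JH4 introns against naive and germinal center controls.

The stricter yield sets my request. Any shortfall means pooling more mice.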